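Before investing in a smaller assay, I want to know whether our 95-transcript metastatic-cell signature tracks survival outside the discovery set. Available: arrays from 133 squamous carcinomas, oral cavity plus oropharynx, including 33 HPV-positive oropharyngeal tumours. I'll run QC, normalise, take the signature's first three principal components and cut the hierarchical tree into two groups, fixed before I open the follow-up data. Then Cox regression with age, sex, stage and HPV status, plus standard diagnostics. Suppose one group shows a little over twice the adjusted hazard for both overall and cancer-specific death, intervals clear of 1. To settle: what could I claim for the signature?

Let's follow the signal from the tumour to the hazard ratio. We start with bulk tissue, so transcripts from malignant cells are mixed with stromal and immune RNA, and we lose track of which cells made them. Arrays and normalisation turn that mixture into relative intensities. Three principal components keep the dominant variation and leave the rest behind, and cutting the tree reduces it to one label per patient. Those losses can blur a survival association, but outcomes cannot steer them because we fix the groups before opening follow-up.

What else could travel with that label? HPV is the obvious candidate, since positive oropharyngeal tumours have distinctive expression and much better survival. If most of our 33 landed in one cluster, the crude hazard ratio could be inflated considerably. However, our final number is adjusted for HPV, and the 100 other tumours will probably supply most of the deaths. To manufacture an adjusted doubling, we would need substantial HPV misclassification or a large prognostic difference that the model misses. Near-complete overlap between cluster and HPV status would mainly widen the interval, and ours excludes 1. A cross-tabulation and a refit in those 100 would show this directly, but HPV is unlikely to explain the result.

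Finally, consider what carries forward to a smaller assay. Our components and cluster boundary were learned from this cohort, so we have tested the gene set without yet producing a rule for classifying a new patient. That limits the claim without undermining the association.

We could therefore claim that the signature is prognostic in an independent cohort of oral and oropharyngeal squamous carcinomas, identifying a group with roughly twice the hazard of overall and cancer-specific death after adjustment for age, sex, stage and HPV. That justifies developing the smaller assay, whose locked score and threshold will need their own validation. It would not yet establish a metastatic mechanism or a benefit in guiding treatment.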